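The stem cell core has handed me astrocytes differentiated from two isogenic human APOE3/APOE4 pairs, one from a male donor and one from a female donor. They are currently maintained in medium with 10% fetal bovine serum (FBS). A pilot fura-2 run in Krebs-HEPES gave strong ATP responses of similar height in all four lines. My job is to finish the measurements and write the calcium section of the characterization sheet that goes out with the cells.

These traces arise when ATP triggers calcium release from the endoplasmic reticulum and entry from outside, shifting fura-2 fluorescence. Both routes can depend on the bath. In immortalized astrocytes, 2-5 minutes without serum or its lipoproteins boosts them in APOE3 cells alone, wiping out an APOE4 lead of two- to threefold. Our saline pilot might have done likewise. That knowledge comes from a single pair of lines, so for human cells I must test both baths.

First, I will make phenol-red-free DMEM with 10% FBS from one lot, held at pH 7.4 with HEPES. After dye loading, I will wash three times in it and leave the cells there for 20-30 minutes, allowing de-esterification and recovery from serum-free loading.

Next, I will take a baseline at 37°C and apply 100 µM ATP. Serum must be in both the perfusate and the ATP reservoir. This matters more than anything else, because withdrawal acts too fast for me to outrun it.

Sister coverslips will enter serum-free saline five minutes before recording. A third set will undergo withdrawal and then spend five minutes back in complete medium. I cannot substitute B27 for serum, as it can also conceal the difference.

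For analysis, I will subtract background at each wavelength and compute R = F340/F380. I need resting R, the peak rise above rest, and the fraction of that rise left after 20 seconds. Rest and decay may differ even where peaks agree. I will cover at least three passages and test the genotype-by-medium interaction within each pair. Sex may matter, although I cannot separate it from donor here.

Finally, I will look for a reversible APOE3 increase with steady APOE4 peaks, and repeat with a second lot. If peaks match in serum too, I will exclude dye saturation before accepting that. The sheet will name the bath beside every value, since neither bath is brain extracellular fluid.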